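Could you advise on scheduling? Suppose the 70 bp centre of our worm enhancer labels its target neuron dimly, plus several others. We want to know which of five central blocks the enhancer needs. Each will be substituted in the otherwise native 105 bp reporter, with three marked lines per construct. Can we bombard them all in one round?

A trimmed piece with an altered pattern makes me ask whether conclusions are being carried from one sequence context to another. That can fail because a fragment may be regulated differently from its parent. In particular, a core that works with its flanks deleted can, for unknown reasons, be silent with them substituted. Mutants built between rewritten flanks could then all look defective.

For that to mislead you, though, you would have to alter the flanks or rely on the short fragment as a stand-in. Your mutations sit in the full element with its native ends, so each differs from the reference only at the block in question.

Go ahead in one round. Bombard the five mutants and the intact reporter, keep your three lines each, and score target and other neurons as usual.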